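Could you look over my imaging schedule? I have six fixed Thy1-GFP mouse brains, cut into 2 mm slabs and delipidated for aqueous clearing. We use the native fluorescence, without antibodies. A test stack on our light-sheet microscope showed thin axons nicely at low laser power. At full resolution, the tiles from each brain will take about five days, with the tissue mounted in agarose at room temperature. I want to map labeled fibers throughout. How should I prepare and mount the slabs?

Put 1% (w/w) EDTP in the matching solution, the agarose and the imaging bath. It is sold as Quadrol and is a different compound from EDTA.

Low laser power limits bleaching, but GFP also fades simply by sitting at room temperature. Axons visible on Monday may be undetectable by Friday, so your last tiles would look sparsely labeled. EDTP makes cleared tissue nearly half again as bright and slows the loss.

1. Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. Measure the refractive index and pH. Stay at 1%, since much higher doses alter tissue size more.
2. Rehearse your exposure schedule on neighboring spare slices with and without EDTP. Include a pH-matched control, because the additive is alkaline and GFP responds to pH. This pilot is essential if you delipidated with SDS.
3. Take baselines after equilibration, and calculate retention as final intensity divided by initial intensity, subtracting background from both. Image some regions only at the start and end to distinguish storage fading from bleaching. Measure slice dimensions too.
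4. Soak the real slabs in darkness at 25 °C until transparent, replacing the solution daily. Thin slices brighten within about an hour. For your thickness, one day is a sensible but untested starting point.
5. Embed in 2% agarose made up in that solution, and set it at 4 °C.
6. Fill the chamber with the same solution. A bath without EDTP would let it wash out during the run.
7. When acquisition ends, reimage the first tile at its original settings and calculate its retention.

Keep the laser low, as protection is only partial. The evidence over several days is mostly qualitative, so let your pilot decide whether five days is acceptable.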